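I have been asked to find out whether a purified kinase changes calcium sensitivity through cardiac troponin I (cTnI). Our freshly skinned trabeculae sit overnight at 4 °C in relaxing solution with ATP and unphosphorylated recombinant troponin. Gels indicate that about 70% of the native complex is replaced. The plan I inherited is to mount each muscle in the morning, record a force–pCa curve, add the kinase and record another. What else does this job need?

I must apply lambda phosphatase after the exchange, immediately before the first curve. Exchange alone can leave nearly one phosphate per cTnI, probably because retained kinases act on the incoming protein, even in the cold without added cAMP. One phosphate can already lower calcium sensitivity and hide my kinase's effect. Treating earlier would allow rephosphorylation overnight, and inhibitors would leave the native phosphate in place.

After mounting, I will remove ATP with three rigor washes (in mM: 25 imidazole, 153 potassium propionate, 1.5 MgCl₂, 10 EGTA, 1 DTT). Three more washes follow with 1 mM MnCl₂ and no EGTA, since the enzyme needs free manganese. In that buffer, I will apply 3,000 units/mL for an hour at room temperature. Then I will give three ten-minute washes in relaxing solution, set sarcomere length and record promptly.

The overnight kinase activity is inferred, so I will check fresh, exchanged, treated and time-matched no-kinase samples on Phos-tag blots, aiming below 0.1 mol Pi/mol after treatment. Other proteins lose phosphate too, so any response may extend beyond cTnI.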